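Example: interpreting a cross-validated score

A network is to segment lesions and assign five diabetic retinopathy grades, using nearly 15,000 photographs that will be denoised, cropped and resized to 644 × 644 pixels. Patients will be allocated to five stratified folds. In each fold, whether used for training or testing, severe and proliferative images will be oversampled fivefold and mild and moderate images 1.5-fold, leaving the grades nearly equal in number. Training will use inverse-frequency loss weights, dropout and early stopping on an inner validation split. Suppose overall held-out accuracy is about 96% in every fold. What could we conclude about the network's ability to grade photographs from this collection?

Overall accuracy is the average of the recalls for the individual grades, each weighted by its share of the test images. When one grade dominates, a network can score well while missing most of the rare cases, so the first thing to examine is the makeup of the test folds.

Here the oversampling applies to those folds too, and each grade contributes about a fifth of the score. The 96% is therefore close to balanced accuracy. Missing one grade entirely would cap the result near 80%. Even if every error fell in a single grade, that grade would still have a recall of roughly 80%, with the other four perfect. Common grades cannot be concealing a failure on the rare ones.

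Repeating images adds no new information, but the oversampling factors imply roughly a thousand original photographs in each of the rarest grades, or about two hundred per fold, which is enough for a useful estimate. Allocation by patient keeps copies and fellow eyes on the same side of each split, and early stopping uses an inner split, leaving the test fold untouched.

We could conclude that the network grades photographs from unseen patients in this collection well across all five grades, with a mean recall of about 96% that is stable between folds. The figure should be reported as accuracy on class-balanced test folds, measured against the collection's reference grades.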